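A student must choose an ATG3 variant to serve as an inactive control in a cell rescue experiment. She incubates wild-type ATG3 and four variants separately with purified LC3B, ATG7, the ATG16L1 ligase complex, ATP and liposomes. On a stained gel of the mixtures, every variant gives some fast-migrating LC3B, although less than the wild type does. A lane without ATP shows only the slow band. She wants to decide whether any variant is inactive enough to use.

**1. The usual approach ranks variants by their fast band's share of the lane. Why could that mislead her?**

ATG7 AMPylates LC3B without help from ATG3, and this soluble intermediate can co-migrate with LC3B-II. She could reject a completely inactive variant as leaky. Withholding ATP prevents both modifications, so her blank offers no reassurance.

**2. Which measurement should determine her choice?**

She should repeat the reactions, adding one without ATG3, and sediment the intact liposomes at around 180,000 × g for 30 minutes. After making pellet and supernatant up to the same volume, she loads them equally. Lipidation is the fast pellet band divided by all LC3B in both lanes. A suitable variant matches the no-ATG3 background while the wild type clearly exceeds it.

**3. Could she skip centrifugation and subtract the no-ATG3 band instead?**

That is unsafe, because active variants may consume the intermediate, making the background differ between tubes. No general size for the error is established. She can estimate it for each variant from the fast supernatant band's share of total LC3B.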